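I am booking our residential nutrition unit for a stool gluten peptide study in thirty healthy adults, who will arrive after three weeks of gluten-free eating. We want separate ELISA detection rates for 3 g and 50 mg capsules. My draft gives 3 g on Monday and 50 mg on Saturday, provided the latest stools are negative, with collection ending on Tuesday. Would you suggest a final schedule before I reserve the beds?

The usual practice is to dose again once stools turn negative, but gram doses can reappear after several clear days, a week or more on, at levels matching 50 mg. Your Sunday-to-Tuesday positives could belong to either capsule. Reverse the order, giving 50 mg on Monday and 3 g on Friday. If the order is fixed, wait beyond a week and require negatives too. Two weeks is conservative but untested, so verify it in some participants given only 3 g. Treat any positive within both doses' excretion windows as indeterminate.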